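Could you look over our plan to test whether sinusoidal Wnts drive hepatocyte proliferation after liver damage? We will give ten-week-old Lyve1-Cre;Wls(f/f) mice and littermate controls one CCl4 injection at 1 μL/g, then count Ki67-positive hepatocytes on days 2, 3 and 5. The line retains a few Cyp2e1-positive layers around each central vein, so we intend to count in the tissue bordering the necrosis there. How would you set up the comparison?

Your mutants lose Wls before they ever meet CCl4, and such mice show no detectable injury from this dose, despite their remaining Cyp2e1. A low Ki67 count could simply mean that there was nothing to replace.

Switch to an inducible line so that the damage comes first.

1. Use Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates that have never had tamoxifen. Include oil-only groups of both genotypes.
2. On day 0, inject CCl4 intraperitoneally at 1 μL/g, diluted fourfold in corn oil.
3. Then give every mouse 250 mg/kg tamoxifen intraperitoneally on three consecutive days.
4. Confirm similar ALT/AST rises on day 2, and score necrosis in that day's livers. Expect perivenous F4/80-positive infiltrates in both genotypes on day 5.
5. Count Ki67-positive hepatocytes at matched distances from the central veins, and subtract each genotype's oil-only mean.

If the starting injury differs, a proliferation gap cannot be assigned to repair alone. If it matches, compare the two CCl4-induced increases in Ki67 as your test of endothelial Wnt secretion.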